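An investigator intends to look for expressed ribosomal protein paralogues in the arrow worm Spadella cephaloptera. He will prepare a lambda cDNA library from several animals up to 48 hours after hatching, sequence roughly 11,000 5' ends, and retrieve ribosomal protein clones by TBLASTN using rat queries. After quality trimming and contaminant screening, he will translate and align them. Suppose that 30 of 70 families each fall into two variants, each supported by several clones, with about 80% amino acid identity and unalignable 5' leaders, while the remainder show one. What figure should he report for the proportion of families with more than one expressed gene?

The figure depends on whether the two variants in each family represent separate genes. Because the library pools several animals, they could in principle be alleles. However, ribosomal proteins are highly conserved, and alleles would usually differ at no more than a few residues and have readily alignable leaders. A difference at one residue in five, together with unrelated leaders, is far beyond ordinary polymorphism. Sequencing errors would not produce the same extensive differences in several trimmed clones, and alternative splicing would typically leave shared stretches identical and is an implausible explanation for 30 such families. With contaminants screened out, the variants are reasonably read as paralogues.

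The denominator is the 70 families recovered. A family showing one variant could still have a second gene that is rarely transcribed or is expressed later in life, so the count is a minimum. He should report that at least 30 of 70 families, or about 43%, have more than one expressed gene in these hatchlings.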